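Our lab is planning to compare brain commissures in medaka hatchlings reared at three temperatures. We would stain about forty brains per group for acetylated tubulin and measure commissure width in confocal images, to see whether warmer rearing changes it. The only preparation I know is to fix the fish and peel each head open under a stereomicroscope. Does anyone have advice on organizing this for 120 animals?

Whole-mount staining needs an intact fixed brain, and forceps are not the only way to get one. In zebrafish aged three days or more, trichloroacetic acid fixation followed by collagenase can make the body disintegrate on swirling while the brain stays whole. Medaka would be an extension of that, so try ten or so surplus hatchlings before resigning yourself to 120 dissections.

Anesthetize them and fix for several hours at room temperature in 2% trichloroacetic acid made up in PBS with 1% Triton X-100. Rinse repeatedly in PBS-Triton. Give them 10–20 minutes on a rocker in collagenase, 1 mg/mL in PBS, rinsing it away once they begin to separate or the 20 minutes are up. Swirl them gently in a dish and tally the whole brains.

Fragments call for less digestion, and trapped brains call for more. Stain your harvest alongside a few conventionally fixed, hand-dissected siblings. Should enough brains emerge with equally measurable commissures, process all three temperature groups this way. Should the commissures survive only in the dissected ones, use forceps.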